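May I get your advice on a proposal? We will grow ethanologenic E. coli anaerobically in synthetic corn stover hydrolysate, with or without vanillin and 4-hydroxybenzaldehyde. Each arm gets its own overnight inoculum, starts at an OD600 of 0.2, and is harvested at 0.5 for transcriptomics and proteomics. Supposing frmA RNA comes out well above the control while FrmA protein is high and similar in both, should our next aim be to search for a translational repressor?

Add a harvest above OD 1.0 and measure FrmA in both inocula before proposing a repressor search. Your planned sample allows just 1.3 doublings, so 40% of its biomass comes from the inoculum. Transcripts are renewed within minutes, but most proteins decline only as cells multiply. Past fivefold growth, RNA and protein changes line up better, with some exceptions. Note the growth phase at that harvest.

Untreated cells express frmA more strongly than treated cells in stationary phase, so I would expect your control's FrmA to be largely a holdover from its overnight. Finding little FrmA in that inoculum by targeted assay would persuade me otherwise. So would an unchanged gap at OD 0.5 when you compare overnight seeding with seeding from prolonged exponential cultures. If the control overnight is rich and exponential seeding closes the gap, adopt it.

Describe the supposed result as frmA induction without a detectable protein difference after 1.3 doublings. Make these checks your next aim, and reserve the repressor search for a lasting gap that starting protein, ratio compression and lag cannot explain.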